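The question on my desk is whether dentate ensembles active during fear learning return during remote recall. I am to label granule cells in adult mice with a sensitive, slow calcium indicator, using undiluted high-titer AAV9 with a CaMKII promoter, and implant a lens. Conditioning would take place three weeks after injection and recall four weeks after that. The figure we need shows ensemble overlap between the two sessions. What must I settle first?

I must change the injection to GCaMP6f, or, if I need a slow sensor, to 200 nL of AAV9-CaMKII-GCaMP6s diluted fiftyfold to about 2 × 10^11 vg/mL. Full-dose GCaMP6s or jGCaMP8s causes generalized seizures, and I could mistake their effects on overlap for memory consolidation. In unimplanted mice, GCaMP6s seizures cluster at weeks 6–8, exactly when recall falls. With a fiber they can start at weeks 2–4, so conditioning might be affected too.

Either substitution nearly eliminates seizures without an implant. To see whether that carries over to my lens, I will record video, EEG and EMG in the first mice for 24–48 hours weekly, from week 2 through at least week 10. Brief imaging sessions could miss an attack. I will also image untrained controls at matching times after injection.

If the EEG is clear and cells are trackable, I will calculate overlap. If signals are too dim, I will test the other option. If seizures appear, I will analyze those mice separately and lower the dose before continuing.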